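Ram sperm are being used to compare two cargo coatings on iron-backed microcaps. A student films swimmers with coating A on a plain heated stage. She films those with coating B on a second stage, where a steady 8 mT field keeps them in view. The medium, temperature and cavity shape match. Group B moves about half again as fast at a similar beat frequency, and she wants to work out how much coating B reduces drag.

The speed of a capped sperm is its beat frequency times its distance per beat, and both depend on how the head is held.

1. Does the faster group demonstrate lower drag?

No. Steering alone can lengthen the advance per beat, probably because restricting head yaw modifies the waveform. In bull sperm, expect roughly 1.6 times the speed at the same frequency. A similar response could explain her whole difference.

2. What should she measure instead?

She should film both coatings at zero and 8 mT, taking about 500 frames per second for three seconds. Positions smoothed over 0.1 seconds give speed, v, and flagellar curvature gives frequency, f. She can then compare f and v/f between coatings at matching fields.

3. Could she simply divide B's speed by 1.6?

No. That figure has slender support even for bulls, and rams need their own calibration. She should also confirm that one swimmer speeds up and slows down as the field is switched, and that empty caps are not pulled along.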